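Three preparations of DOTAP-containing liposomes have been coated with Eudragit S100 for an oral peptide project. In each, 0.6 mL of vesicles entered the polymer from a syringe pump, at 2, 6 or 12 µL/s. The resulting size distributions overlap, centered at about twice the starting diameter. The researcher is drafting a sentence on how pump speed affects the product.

Writing "speed has no effect" could mistake equal aggregation for none. Dividing volume by rate gives 50 to 300 seconds. If charge reverses much sooner, negative coated vesicles meet positive arrivals throughout every run, probably forming similar clusters. Shortening that overlap should reduce sticking. Therefore, inject the whole dose at once into briskly stirred excess polymer, and compare replicate sizes and polydispersities before judging speed. If clustering persists, bracket the polymer concentration above and below, because insufficient polymer aggregates vesicles while extra can also enlarge them.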